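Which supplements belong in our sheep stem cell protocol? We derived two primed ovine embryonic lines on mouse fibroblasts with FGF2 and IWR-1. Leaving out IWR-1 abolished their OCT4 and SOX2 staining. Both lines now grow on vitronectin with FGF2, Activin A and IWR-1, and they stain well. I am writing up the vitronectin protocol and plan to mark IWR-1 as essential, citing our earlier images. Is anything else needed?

Your images show that it is essential on fibroblasts, which may supply the very WNT signal it blocks. Primed cattle cells also need IWR-1 on feeders, yet can keep both markers without it for at least four passages on vitronectin with FGF2 and Activin A. Results are mixed between labs, and sheep may differ, so test your own lines.

Divide each into four vitronectin cultures: 2.5 µM IWR-1, no compound, 3 µM of the WNT activator CHIR99021, and both compounds. Repeat the withdrawal on feeders as a positive control. After four to five passages, compare growth, OCT4 and SOX2.

If markers persist with no compound, disappear with CHIR99021 and survive with both, the cells still respond to WNT, but your new culture supplies too little to disturb them. Write "dispensable over the passages tested." If they fade with no compound, keep IWR-1 and look for leftover feeders or endogenous WNT activity.

Before removing it permanently, verify long-term stability, karyotype and differentiation capacity without it. Retain it for derivation and feeder culture.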